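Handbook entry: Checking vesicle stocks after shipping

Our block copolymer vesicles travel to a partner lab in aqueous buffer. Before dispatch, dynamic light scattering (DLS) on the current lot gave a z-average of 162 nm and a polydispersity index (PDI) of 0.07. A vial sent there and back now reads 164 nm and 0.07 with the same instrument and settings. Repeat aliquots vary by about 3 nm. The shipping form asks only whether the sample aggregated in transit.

Pass the shipment on the DLS readings, and record that no aggregation was detected.

1. Confirm what is being claimed. A PDI below 0.1 becomes misleading when it is used to call vesicles uniform or to rank similar lots by width. Those claims need electron microscopy and a radius spread fitted from small-angle X-ray scattering. This form asks only about aggregation, so neither is required.

2. Compare the change in z-average with the repeatability. Large objects dominate the scattered intensity, so suspended clumps would push the average up. The 2 nm difference lies within the usual 3 nm variation.

3. Compare the PDIs. Aggregates add a slow component to the correlation decay, which generally raises the index. Here it has not moved.

4. Look at the bottom of the vial as usual, because settled material escapes the laser beam.

5. Enter both pairs of readings with the temperature and dilution, so that the next check can match them. Write "No aggregation detected by DLS after transit" and sign the form.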